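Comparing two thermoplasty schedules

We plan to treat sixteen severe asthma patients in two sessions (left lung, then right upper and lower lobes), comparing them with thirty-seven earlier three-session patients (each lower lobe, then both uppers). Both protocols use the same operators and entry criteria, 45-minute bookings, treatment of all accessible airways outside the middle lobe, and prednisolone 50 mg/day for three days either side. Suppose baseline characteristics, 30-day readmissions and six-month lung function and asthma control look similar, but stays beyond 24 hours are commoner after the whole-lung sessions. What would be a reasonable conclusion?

Besides reducing smooth muscle, the heat causes temporary oedema, mucus plugging and bronchospasm. Treating roughly half the target airways per sitting instead of a third should increase that acute burden, and longer anaesthesia could add to it. Prednisolone cover is identical per session, so it is unlikely to explain the longer stays, and one fewer course should hardly matter at six months.

The bookings total 90 minutes instead of 135, so you might deliver fewer activations. However, both protocols stop when all accessible airways are treated, and one setup is saved, so a modest shortfall is likelier than a large one. Check the activation logs. Even a shortfall would leave the practical comparison valid, and would not explain more overnight trouble. Changed discharge habits since the earlier cohort could, but an excess tied to the larger treatments fits airway injury better.

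I would conclude that two sessions appear feasible and give similar six-month results, sparing one procedure and steroid course at the cost of more early morbidity and stays beyond 24 hours. Sixteen patients with historical controls cannot establish equivalence or exclude rare harms, so plan for longer observation and be cautious in those with the least respiratory reserve.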